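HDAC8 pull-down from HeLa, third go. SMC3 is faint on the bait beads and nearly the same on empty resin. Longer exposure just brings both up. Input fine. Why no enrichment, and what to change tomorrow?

Most likely I'm seeing only background SMC3, because HDAC8 releases its substrate too quickly to hold it. Only a small fraction of SMC3 is acetylated, and that pool is largely on chromatin, so it may be going out with the pellet despite a good input. Inactive bait is the third possibility.

For tomorrow:

- To favour capture, I'll use concentrated lysate, bind for an hour at 4 °C and do three quick washes in 150 mM NaCl with 0.1% NP-40.
- To release cohesin, I'll add Benzonase at 250 U/mL with 2 mM MgCl2 for 30 to 60 minutes before spinning.
- To raise acetyl-SMC3, which may bind better than SMC3 the cells have already deacetylated, I'll pretreat overnight with 10 µM PCI-34051, but I must wash it out. Vehicle-treated cells will show whether it helps, with each pull-down judged against its own input.
- To protect the bait's zinc site, I'll leave EDTA and HDAC inhibitors out of the buffers.
- To lower background, I'll preclear, block the resin with 1% BSA and change tubes before eluting.

The quickest check is an acetyl-SMC3 blot of supernatant and pellet. Signal mainly in the pellet means poor extraction, while little in either suggests scarce substrate. Ponceau will confirm bait loading, and a fluorogenic assay will test its activity.

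If it's still flat, I'll express tagged HDAC8 and crosslink cells with 1 mM DSP before IP, or test deacetylation of immunoprecipitated SMC3, which needs no stable binding.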